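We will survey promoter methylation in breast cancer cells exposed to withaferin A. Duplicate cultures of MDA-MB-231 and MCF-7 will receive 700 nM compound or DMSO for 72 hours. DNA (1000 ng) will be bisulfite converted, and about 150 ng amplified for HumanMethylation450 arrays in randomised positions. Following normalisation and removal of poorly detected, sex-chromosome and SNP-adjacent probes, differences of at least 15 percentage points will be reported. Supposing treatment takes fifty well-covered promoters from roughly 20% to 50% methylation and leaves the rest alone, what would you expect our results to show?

The obvious expectation is that the fifty promoters will appear as gains in methylation against an essentially unchanged background. Their beta values should move from about 0.2 to about 0.5, which is twice the reporting threshold.

The main thing that could undo this is measurement error, since two cultures per condition give a poor estimate of variance. To hide these changes, however, error would have to erase half of a 30-point difference. Replicate beta values at well-performing probes typically agree to within roughly 2 to 5 points. The array can compress differences somewhat, but a measured gain of 25 points would still pass comfortably. Each well-covered promoter also has several probes, so losing one during filtering should rarely lose the promoter, and randomised positions keep chip effects from systematically tracking treatment. Among several hundred thousand probes, some will cross the threshold by chance, but these should mostly be isolated sites, whereas real changes will involve neighbouring CpGs in both replicates.

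The straightforward expectation therefore holds. In each cell line where the effect occurs, you should recover all or nearly all of the fifty promoters as clusters of hypermethylated probes, with gains of roughly 25 to 30 points over DMSO. Any on the sex chromosomes will be absent by design. The remaining probes will lie close to the diagonal on a plot of treated against control, and average genome-wide methylation will barely move.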